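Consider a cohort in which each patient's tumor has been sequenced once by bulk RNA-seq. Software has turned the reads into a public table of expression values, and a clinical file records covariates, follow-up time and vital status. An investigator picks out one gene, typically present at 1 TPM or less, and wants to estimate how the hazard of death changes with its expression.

Obtain two separately processed quantifications, measure their agreement, and fit identical per-standard-deviation Cox models to the same patients. The reasons follow from how the values arise.

As a simple model, write pipeline k's log value as xₖ = aₖ + bₖ(t + eₖ), where t is the shared signal and eₖ reflects annotation and read assignment. If the errors have equal variance and are independent of t and each other, the pipelines correlate at Var(t)/[Var(t) + Var(e)]. With few reads, Var(e) can plausibly rival Var(t), giving a correlation near one half. A single table cannot reveal this, and changing its pseudocount leaves its ranks intact. Hence calculate Pearson and Spearman correlations between sources.

Because bₖ differs, hazard ratios per log unit are incomparable. Taking z = (x − mean)/SD removes both aₖ and bₖ. Holding patients and covariates fixed then leaves the expression source as the only difference between fits.

Nothing here identifies the more accurate source, so choose the primary before seeing outcomes and report both estimates with intervals. Nor does it supply an expression threshold, so check agreement for your own gene.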